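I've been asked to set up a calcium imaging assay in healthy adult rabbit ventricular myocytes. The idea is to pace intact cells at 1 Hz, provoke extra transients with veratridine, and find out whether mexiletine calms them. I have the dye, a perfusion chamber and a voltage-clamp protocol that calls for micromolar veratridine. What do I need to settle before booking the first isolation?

The dose comes first, because I need cells that can still be rescued. In intact myocytes from healthy adult male mice paced at 1 Hz, a mere 20 nmol/L brings on extra transients within minutes, and higher doses appear to overload the cells with calcium irreversibly. If I copy the clamp recipe, I risk asking mexiletine to repair permanent damage.

That sensitivity isn't established for rabbit, so I'll treat 20 nmol/L as a first try and let my cells guide me. From the same isolations, I'll put a few cells each in vehicle, 20 nmol/L and the clamp dose for the whole protocol duration, tallying unpaced events and hypercontracted cells.

For the assay itself, I want regular cells with no extra peaks at baseline. I'll record baseline, veratridine, and veratridine plus mexiletine, superfusing each treatment for over two minutes and imaging at 20 Hz. I'll count off-stimulus peaks in the last 50 seconds, then withdraw only the mexiletine to look for their return.

The first booking goes to the dose check, and I'll carry forward a concentration at which rabbit cells survive and keep producing more events than in vehicle.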